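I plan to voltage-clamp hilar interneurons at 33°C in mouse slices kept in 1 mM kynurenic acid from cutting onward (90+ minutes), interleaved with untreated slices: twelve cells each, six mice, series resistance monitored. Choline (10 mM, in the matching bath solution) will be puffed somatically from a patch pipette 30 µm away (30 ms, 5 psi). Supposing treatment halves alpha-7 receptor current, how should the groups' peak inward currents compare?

Let's follow the choline from pipette to receptor. At 10 mM it activates alpha-7 receptors strongly and fairly selectively, and a 30 ms somatic puff gives us a fast inward current close to our recording electrode. Because the choline is dissolved in the matching bath solution, treated cells remain in 1 mM kynurenic acid throughout the puff. We therefore aren't washing the drug away as we measure, and 90 minutes is ample for it to penetrate.

Next we should ask whether the peak contains anything else that differs between groups. Kynurenic acid blocks ionotropic glutamate receptors, so any glutamate released by choline could add current in untreated slices only, exaggerating the apparent inhibition. To mimic a halving by itself, that synaptic component would have to equal the direct current. With a brief, local puff, we would expect at most scattered synaptic events riding on a smooth alpha-7 response, so it should contribute little to the peak.

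We might also be sampling different survivors, since kynurenic acid during cutting can protect vulnerable hilar neurons. To erase or double the effect, though, protection would have to shift our sample heavily towards cells with very different alpha-7 currents. Healthy hilar interneurons are routinely obtainable without it, and nothing here suggests a shift that large. Similar capacitance, input resistance and firing properties across groups would be reassuring.

So we expect the treated group's mean peak inward current to be about half the untreated mean at the same holding potential. For illustration, an untreated mean of −200 pA would become roughly −100 pA. Individual cells will overlap because alpha-7 responses vary widely, so twelve cells per group will give us an approximate ratio, but the design should reflect the supposed halving.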